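How small must a label be before a molecule stops noticing it? Structural biologists sometimes attach a little chemical group called ATSL to a carrier protein's flexible arm, intending it as an inert reference. Even this can make the arm less mobile, probably because the group settles against the protein.

Microscopists, meanwhile, make stains by joining dyes to an inhibitor of the brain enzyme BACE1. One dye tightens its grip and another loosens it, possibly because each touches the enzyme differently. What counts is the label's size and character relative to the contacts around it.

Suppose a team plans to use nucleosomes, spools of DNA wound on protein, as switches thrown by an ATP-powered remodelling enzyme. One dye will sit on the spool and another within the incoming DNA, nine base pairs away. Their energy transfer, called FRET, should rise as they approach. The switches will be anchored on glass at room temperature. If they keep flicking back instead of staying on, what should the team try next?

The incoming DNA is a moving part, like the arm, and must lie snugly against protein, like the inhibitor. Its dye can hold up sliding, plausibly because it fits badly into the spool. Each flick might then be a pull that fails, and the team could abandon a sound enzyme as too prone to reversing. Experience varies among laboratories, so this calls for a test.

The next experiment should be a native gel, which separates nucleosomes by their position on the DNA. The team should remodel three otherwise identical versions, with the dye on incoming DNA, on outgoing DNA, or absent. If the first shifts least completely, the dye belongs on the outgoing side, with the incoming stretch kept long. They should also watch switches given enzyme without ATP, and with an ATP mimic it cannot consume. Binding alone can give half the rise and just as many flicks, so only the surplus should be credited to the motor.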